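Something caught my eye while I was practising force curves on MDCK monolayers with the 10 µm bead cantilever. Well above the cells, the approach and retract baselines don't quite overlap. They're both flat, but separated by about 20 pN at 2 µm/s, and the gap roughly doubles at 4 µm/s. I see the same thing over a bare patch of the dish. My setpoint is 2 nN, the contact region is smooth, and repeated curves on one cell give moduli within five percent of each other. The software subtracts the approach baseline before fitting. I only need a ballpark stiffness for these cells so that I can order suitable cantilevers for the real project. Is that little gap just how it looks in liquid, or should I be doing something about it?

That's normal in liquid, and you needn't do anything about it. Viscous drag pushes the cantilever in opposite directions on approach and retract, which is why the gap scales with speed and appears over bare dish too. At 20 pN it's only 1% of your setpoint, and subtracting the approach baseline handles it well enough.

Stay at 2 µm/s, measure ten or so cells across a few areas, and use the median, since cells will differ far more than your repeats do. For similar bead measurements on MDCK, cantilevers of about 0.03 to 0.1 N/m are a usual choice.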